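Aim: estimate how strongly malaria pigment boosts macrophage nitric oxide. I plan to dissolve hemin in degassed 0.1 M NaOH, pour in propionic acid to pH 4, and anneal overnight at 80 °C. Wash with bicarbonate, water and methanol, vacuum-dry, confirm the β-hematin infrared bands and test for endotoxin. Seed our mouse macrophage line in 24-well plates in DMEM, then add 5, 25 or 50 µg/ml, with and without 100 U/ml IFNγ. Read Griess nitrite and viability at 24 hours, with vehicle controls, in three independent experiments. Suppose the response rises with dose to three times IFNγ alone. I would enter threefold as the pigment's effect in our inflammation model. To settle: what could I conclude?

Let's follow the pigment from flask to plate reader. Endotoxin would synergize with IFNγ, but we are testing for it. Bicarbonate removes unreacted heme, while washing and drying should remove propionate and methanol. Suspended pigment absorbs near the Griess wavelength, but most should settle or be engulfed, and the wells without IFNγ would expose substantial carryover. Viability readings address toxicity. A rise in nitrite could therefore well be real.

The harder question is what we have made. Pouring in acid does more than set the pH, because it drives rapid precipitation, with mixing speed influencing crystal size and the amount of disordered material. Annealing helps, but the infrared bands only confirm the iron-carboxylate linkage and say little about size or surface. Vacuum-drying can then cement crystals into clumps. Cells respond to the particles that reach them and the surface they touch, so equal masses from different preparations could give quite different responses. A smooth dose curve would not reveal this.

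Our washed surface also differs from the one a macrophage meets in malaria. Natural hemozoin arrives with lipids, proteins and parasite DNA attached. Some of these stimulate macrophages, while oxidized lipids can suppress them, so we cannot even assume which way our estimate would err. The ratio also depends on how strongly this line responds to IFNγ alone, and if the curve is still rising, threefold simply reflects where we stopped dosing.

We could conclude that this β-hematin preparation, at 50 µg/ml, roughly triples 24-hour nitrite in this IFNγ-treated line. I'm fairly sure that entering it as the general effect of malaria pigment risks misleading the model. Before doing so, I would make one addition and run gently isolated parasite hemozoin alongside it at matched heme doses. We would then use the natural pigment's dose curve for the model, keeping threefold only at a dose where that comparison supports it.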